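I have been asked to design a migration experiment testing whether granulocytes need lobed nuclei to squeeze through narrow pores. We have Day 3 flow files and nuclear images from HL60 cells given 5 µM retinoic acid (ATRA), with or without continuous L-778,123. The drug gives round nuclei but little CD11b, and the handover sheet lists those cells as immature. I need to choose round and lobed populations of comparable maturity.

I should not reject the drug-treated cells yet. L-778,123 can suppress both lobulation and surface CD11b while the granulocytic program advances, so neither tells me their maturity. Continuous exposure would still spoil my migration comparison, because missing adhesion molecules could alter movement regardless of nuclear shape.

First I will measure ITGAM, ITGB2 and JAML mRNA on Day 3 in untreated, drug-only, ATRA-plus-vehicle and combination cultures, using a reference gene whose stability I have checked. I want the combination to rise well beyond the first two and resemble the third.

Then comes the step that could supply my populations. I will expose cells to ATRA with drug or vehicle for just 24 hours, wash, and grow them in fresh medium until Day 3. This should let surface markers and respiratory burst develop while the drug-exposed nuclei stay round. I will verify all three properties before loading any pores, since transcripts cannot establish function. Even then, other lasting drug effects could contribute to a migration difference.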